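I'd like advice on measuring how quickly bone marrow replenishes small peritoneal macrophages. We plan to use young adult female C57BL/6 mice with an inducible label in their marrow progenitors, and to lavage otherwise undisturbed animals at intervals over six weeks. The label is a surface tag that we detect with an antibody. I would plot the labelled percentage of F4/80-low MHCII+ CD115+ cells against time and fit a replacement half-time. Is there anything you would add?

Gating on CD115 is customary, but its CD11c+ portion combines monocyte-derived macrophages with probable dendritic cells, so your half-time could blend two lineages. CD64 won't untangle them. Include CD11c in the surface stain, then fix, permeabilize and stain RELMα, gating against a fluorescence-minus-one control. Define macrophages as CD115+ CD11c− cells plus RELMα+ double-positives. Plot RELMα− double-positives separately as probable dendritic cells. Some could be recent monocyte arrivals not yet making RELMα, so refit with them included to see whether your conclusion changes. Report the fit without them as your main estimate.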